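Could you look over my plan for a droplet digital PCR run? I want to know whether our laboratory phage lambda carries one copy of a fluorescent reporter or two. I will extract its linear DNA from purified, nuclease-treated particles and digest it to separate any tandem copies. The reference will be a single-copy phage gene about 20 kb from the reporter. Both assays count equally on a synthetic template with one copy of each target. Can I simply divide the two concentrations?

Yes, you can. A distant reference does mislead in Treponema pallidum SS14, where droplet digital PCR reads a locus near the replication origin about one-third to two-thirds too high against tp0574. Partly replicated chromosomes are the likely reason, though that reference assay could be undercounting. Your DNA comes from finished, packaged genomes that are not replicating, and your assays count equally, so neither explanation applies. Calculate −ln(negative droplets/total droplets) for each target at equal input, and divide reporter by reference. Read about 1 as one copy and about 2 as two.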